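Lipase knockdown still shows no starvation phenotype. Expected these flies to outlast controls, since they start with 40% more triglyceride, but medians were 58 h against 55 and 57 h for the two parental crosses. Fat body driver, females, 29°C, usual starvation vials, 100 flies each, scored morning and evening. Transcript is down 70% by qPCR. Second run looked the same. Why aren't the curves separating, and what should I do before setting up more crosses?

Extra fat only helps if flies can burn it, and the knockdown that made yours fatter probably also slows its use. Alternatively, something in the assay may be killing all three genotypes before fat becomes limiting. Use spare flies to separate these before crossing more.

1. Measure triglyceride per fly at 0, 24 and 48 hours and at death, subtracting free glycerol. If only the knockdowns die fat, mobilisation is limiting, and that is your phenotype. If all genotypes die fat, suspect the vials. If all die lean, the knockdowns are spending more, so check activity and egg laying.

2. Find out what the usual vials contain. PBS or drying agar can cap everyone's survival, so compare them with fresh 1% agar in water at 60 to 70% humidity. Also test all three genotypes on 2% agar with only the holidic diet's salts, trace metals and buffer. Females can last days longer on this than on PBS, which may give the extra fat time to matter.

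3. Induce at 29°C but starve at 25°C, which stretches the curves while knockdown should largely persist.

4. Score every four to six hours or use activity monitors. Twice-daily checks cannot resolve your one to three hour differences, although they would have caught a large benefit.

If controls die lean and the curves still overlap, accept the survival result for that medium and confirm the storage phenotype with an independent RNAi line or a mutant. I wouldn't chase stronger knockdown yet, as the extra fat suggests that 70% is having an effect.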